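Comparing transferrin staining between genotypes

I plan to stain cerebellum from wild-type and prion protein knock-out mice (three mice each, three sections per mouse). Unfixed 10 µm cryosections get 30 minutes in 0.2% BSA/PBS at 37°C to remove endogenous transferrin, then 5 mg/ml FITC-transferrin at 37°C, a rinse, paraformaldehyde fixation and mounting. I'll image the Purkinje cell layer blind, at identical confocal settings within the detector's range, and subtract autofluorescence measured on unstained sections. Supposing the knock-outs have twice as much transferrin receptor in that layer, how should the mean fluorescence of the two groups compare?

Twice the receptor should give twice the fluorescence, provided most of the retained probe is on receptors. That is doubtful here, because 5 mg/ml transferrin is roughly 60 µM, thousands of times the receptor's nanomolar dissociation constant. Receptors saturate far below this, while nonspecific sticking to the cut tissue keeps rising with concentration. Whatever survives the rinse is then fixed in place, and unstained sections cannot correct for it.

Even if both genotypes share this background, it compresses their ratio. For illustration, background three times the wild-type receptor signal turns 2:1 into 5:4, which three mice per group could easily miss.

Titrate the probe down to roughly 5–50 µg/ml, wash thoroughly, and incubate adjacent sections with probe plus a hundredfold excess of unlabelled iron-loaded transferrin. Only the signal that this competes away should double. With the protocol as written, expect the knock-outs to be less than twice as bright, and possibly indistinguishable from wild type.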